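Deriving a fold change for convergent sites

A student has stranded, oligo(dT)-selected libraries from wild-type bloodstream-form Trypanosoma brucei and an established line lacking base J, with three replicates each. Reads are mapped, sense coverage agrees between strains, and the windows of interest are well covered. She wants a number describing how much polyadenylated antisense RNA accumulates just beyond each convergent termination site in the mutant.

The libraries were selected with oligo(dT), so they already capture the RNA she wants to quantify. Write wild-type signal as S + B, where S rises k-fold and B is constant background. The measured ratio is then (kS + B)/(S + B).

This approaches one when B dominates, which probably explains why rRNA-depleted libraries conceal J-dependent peaks. Selection leaves out most of that background, so her ordinary ratio works without further libraries. At each site, she should divide mean mutant antisense by mean wild-type antisense, both in reads per million mapped reads.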